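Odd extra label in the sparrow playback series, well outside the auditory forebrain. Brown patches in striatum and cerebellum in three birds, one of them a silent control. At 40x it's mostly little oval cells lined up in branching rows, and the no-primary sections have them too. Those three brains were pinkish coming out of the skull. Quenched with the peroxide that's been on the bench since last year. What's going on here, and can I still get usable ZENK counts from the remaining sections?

Those are almost certainly red blood cells left by incomplete perfusion. Avian red cells are oval and nucleated, they line up in branching vessels, and their hemoglobin develops DAB without any antibody. The pink brains and positive no-primary sections fit, and your old peroxide probably failed to quench them.

The remaining sections should be usable. From a new bottle, make 0.3% hydrogen peroxide in PBS just before use, quench for 30 minutes before blocking, and rinse well. Test spare sections from the bloodiest brain with and without primary, including a playback section through NCM as a positive control. If vessels persist, try 1% for 15 to 30 minutes, watching for bubble damage. Then use the same protocol for every bird. Your fallback is immunofluorescence in far red, where blood autofluorescence is less troublesome.

Check NCM and CMM in the sections already stained, since blood will be there too and could inflate automated counts. You can count them blind by hand, accepting round neuronal nuclei and excluding oval cells in vessels. Subtract any obscured patches from the measured area, and check that the result holds without those three birds.

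At the next perfusion, flush with heparinized saline, about 10 units per mL, until the outflow runs clear before starting fixative.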